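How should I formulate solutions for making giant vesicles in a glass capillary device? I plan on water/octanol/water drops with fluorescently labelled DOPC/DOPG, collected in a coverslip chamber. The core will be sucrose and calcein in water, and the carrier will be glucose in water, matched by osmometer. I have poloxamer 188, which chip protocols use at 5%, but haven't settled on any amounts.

Osmotic bursting is the usual first worry, but your matched solutions take care of that.

I'd think harder about lifting one concentration out of a protocol while leaving its companions behind. A surfactant that protects a thick liquid shell may endanger the thin film left when the shell withdraws, possibly by setting up tension gradients.

Those chip protocols generally include glycerol, and you have none. On glycerol-free chips, 5% poloxamer can rupture vesicles as the octanol leaves, although other labs do well with it and nobody knows why. For capillaries this is only a suspicion, but your drops undergo the same separation, and you could waste weeks blaming the tips.

Make a small batch at 5% and count membrane rings that still hold calcein. If there are plenty, carry on. If you mostly find loose oil in a glowing field, try 0.1% w/v outside and 0.02% inside, with 25 mg/mL lipid at 2:1 DOPG:DOPC.

Filled drops that keep an oil cap have stalled instead. For those, try more lipid or more DOPG, then one minute at 2,000 × g. These numbers come from a single chip setup, so repeat the count after each change.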